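A trace of silicone oil around a pinhole can spoil a polymer's reputation. Pure lipid membranes seal across holes treated with it, while a lipid-polymer blend can leak, possibly because the oil upsets its packing. Both seal with plain hexadecane, and rebuilding the membrane over the same oil risks the same leak.

Repetition is just as unhelpful with certain eggplants. On the customary medium their anthers yield lumps of tissue and no embryos, so plating more is unlikely to help. A leaner medium with another hormone brings embryos, though nobody knows which change counts.

Each default favours some candidates, and replication preserves the favouritism.

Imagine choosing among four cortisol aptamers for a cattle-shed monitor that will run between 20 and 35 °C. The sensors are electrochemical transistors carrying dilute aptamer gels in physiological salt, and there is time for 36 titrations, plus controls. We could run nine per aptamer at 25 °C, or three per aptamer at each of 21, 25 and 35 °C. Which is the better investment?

The aptamers are our membranes or plant varieties, and 25 °C is our oil or medium. Nine replicates could give a very precise ranking that holds nowhere else. With these sensors, the response can fade to nothing or turn upside down as temperature changes, even though cortisol still binds. Altered refolding is the probable reason, since this neutral molecule is evidently sensed through the DNA layer's capacitance.

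Take the second design. Control the gel temperature, let the blank stabilise each time, and record whether cortisol raises or lowers the amplitude. Opposite signs at two temperatures imply a blind spot between them. Because a shed, unlike a culture medium, can't be chosen to suit the candidate, check the finalist at 20 and 30 °C too, and require a strong response of one sign throughout.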